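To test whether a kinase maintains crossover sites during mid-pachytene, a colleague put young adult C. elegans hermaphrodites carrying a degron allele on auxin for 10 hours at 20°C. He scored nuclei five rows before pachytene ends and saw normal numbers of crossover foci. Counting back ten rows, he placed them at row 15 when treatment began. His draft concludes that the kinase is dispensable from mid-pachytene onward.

Nuclei decelerate along the gonad, from roughly 1.2 rows per hour in early prophase to 0.79 in mid-pachytene and 0.57 over the last 12 rows. Distance is local rate × hours, so these nuclei moved about six rows and began near row 11, already in late pachytene. Mid-pachytene went untested. Reaching back to row 15 requires 7 ÷ 0.57 + 3 ÷ 0.79, about 16 hours, plus depletion time. He should repeat with that exposure, ideally confirming these approximate speeds by following a photoconverted histone band on auxin.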